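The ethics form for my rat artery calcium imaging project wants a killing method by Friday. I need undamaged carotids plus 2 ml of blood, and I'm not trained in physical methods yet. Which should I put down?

Put down exsanguination under deep, non-recovery isoflurane anaesthesia. It spares the neck and reliably gives well over 2 ml from an adult rat. For the form:

1. Anaesthesia will be induced with 4 to 5% isoflurane in oxygen and maintained at 2 to 3% by nose cone.
2. Once the pedal withdrawal reflex is absent, the rat will be exsanguinated by cardiac puncture.
3. Death will be ensured by opening the chest and removing the heart under continued anaesthesia, before the carotids are collected.

Cardiac puncture needs training too, so name a competent technician until you are signed off. Check the wording with your vet before Friday, because bleeding a living animal needs procedural authorisation (in the UK, it falls outside Schedule 1).

If you lack that authorisation, or will image responses to flow, use a rising concentration of CO2 and draw heart blood immediately after confirming permanent cessation of circulation. That usually yields 2 ml, though less reliably. Pentobarbital overdose, about 200 mg/kg intraperitoneally, also spares the neck, but some formulations can silence endothelial flow responses despite washing, while acetylcholine still works. For flow work, check your exact product against CO2 first. Any agent can affect vascular responses, so rinse the arteries well and keep to one method.

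Specify no cervical dislocation or decapitation, even to confirm death, since both can damage the carotids and staff may dislocate routinely. Have a 5 ml syringe and 21G needle ready, with anticoagulant if you need plasma.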